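## LDL is hard to see in ultrafiltered plasma

In cryo-EM, human plasma washed on a 100 kDa filter gives a highly granular background with discernible VLDL, a few small extracellular vesicles (EVs) and indistinct LDL, on limited visual evidence. It is unsafe to expect abundant LDL to stand out and to blame a grainy image on a bad grid.

## Choose the preparation by target

Start with plasma from EDTA blood spun twice (2500 × g, 15 minutes, 20°C), filtered at 800 nm.

For EVs and VLDL, use size exclusion chromatography (SEC), which clears the granular background. Load 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS. After 2.9 mL, collect four 0.4 mL fractions and image the second. VLDL co-isolates with EVs. This step is intended to remove LDL too, so do not use that fraction to count LDL.

When detecting VLDL is enough, ultrafiltration is workable, though it may miss some particles. Dilute 1 mL of plasma fourfold in DPBS and spin on a 100 kDa filter at 3200 × g for 55 minutes in total, adding DPBS between cycles.

## Why LDL is hard to see

Cryo-EM superimposes everything in the ice, and LDL is smaller than VLDL. LDL is nevertheless detectable in mixtures of purified lipoproteins and EVs. A likely explanation is that retained plasma proteins obscure it. Alternatively, crowded HDL and LDL may supply much of the granularity, or LDL may be lost to the filter or carbon, so removing protein alone might not reveal it. SEC clears the background for EVs and VLDL whichever explanation holds.

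## Check when LDL matters

Spike the same small volume of purified LDL into buffer and into retentate, and image both beside unspiked retentate at similar ice thickness. A spike distinct only in buffer means plasma LDL counts are unreliable, while one distinct in both points toward low LDL content or preparation losses.

For LDL sizing, the first thing to try is separate isolation or NMR.

## Limits and default

Poor LDL visibility applies to frozen, healthy EDTA plasma concentrated on an Amicon Ultra-4 and imaged in 2D. Serum, patient plasma, further washing, other cutoffs, thinner ice and tomography are untested, so assume neither that LDL will be visible nor that it will be hidden.

By default, use SEC for plasma EVs and VLDL, and do not reject an ultrafiltered grid solely for graininess and indistinct LDL.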